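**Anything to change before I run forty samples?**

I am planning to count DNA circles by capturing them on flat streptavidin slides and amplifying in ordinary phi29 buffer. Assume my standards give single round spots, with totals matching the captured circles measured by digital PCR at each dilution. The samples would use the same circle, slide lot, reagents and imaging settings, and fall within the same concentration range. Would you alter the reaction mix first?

Keep the mix you have. The time to change it is when products on a flat streptavidin slide spread into faint, uneven shapes with several peaks, as they can in ordinary buffer. Some then go uncounted and others are counted more than once. For that reason, someone setting up an unverified slide assay should include 15% PEG 4000 during amplification, next to a control without it.

In the case you describe, though, the spots are single and round, and their number agrees with an independent measurement of captured circles. That is the very outcome PEG would be added to achieve. A straight dilution curve alone would not have persuaded me, because it can hide a steady proportion of missed products. Agreement with digital PCR answers that concern, and your samples share the conditions under which you checked it.

Carry your usual standard and no-circle blank through the batch, and apply your measured capture fraction if you need input concentrations. Go ahead with all forty in ordinary buffer.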